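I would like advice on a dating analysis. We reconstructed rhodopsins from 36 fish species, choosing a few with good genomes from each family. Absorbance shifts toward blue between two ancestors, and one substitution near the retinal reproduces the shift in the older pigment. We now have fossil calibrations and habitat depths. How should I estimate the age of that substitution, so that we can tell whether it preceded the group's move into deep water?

First establish which branch the substitution belongs on, because that could change its age far more than the clock model will. With a few species per family, independent later gains can be reconstructed as one ancient gain. Your mutant would shift toward blue either way, and you could end up dating an event that never happened.

1. Expand the alignment with every usable rhodopsin, including transcriptome sequences. Prioritize early-branching species within each family, and add close outgroups. This step matters most, because alternative reconstructions from your present alignment share its gaps.
2. Estimate the tree and both ancestors afresh, and make a new list of differences. The original cause may be missing from your current list.
3. Trace each candidate across the tree, checking posterior probabilities at both nodes and counting gains. Suspect convergence if separate nested groups carry a residue that early branches lack.
4. Repeat the inference on subsets of increasing size to see whether placement stabilizes. The evidence for this error comes from one enzyme family and sets no safe sample size. Your first placement may prove right.
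5. Inspect the codons. If a replacement requires two or three nucleotide changes, search for fishes with intermediate residues. That distance warrants caution but does not exclude the replacement.
6. Measure the revised ancestors' spectra and test candidates in the revised older pigment. If there are many, begin with those within about 10 Å of the retinal and retained in most descendants. Test combinations, and repeat the strongest in another reconstruction. Recovering the same blue shift does not itself confirm the original history.
7. Apply your calibrations to the enlarged tree. Bracket each supported gain between the ages of its branch's two nodes, including their uncertainty, and compare it with the inferred habitat transitions. Events on the same branch generally cannot be ordered.

Until placement and effect both hold, describe the substitution as sufficient in your reconstructed pigment, with timing that depends on current sampling.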